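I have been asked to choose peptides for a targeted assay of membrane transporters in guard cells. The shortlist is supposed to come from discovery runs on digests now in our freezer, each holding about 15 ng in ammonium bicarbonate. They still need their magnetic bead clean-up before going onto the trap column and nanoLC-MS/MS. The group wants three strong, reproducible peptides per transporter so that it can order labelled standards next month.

Ordinarily I would clean the digests without additives and rank peptides by intensity, but that ranking would partly reflect handling losses. Hydrophobic candidates could drop out before I ever saw them. An SDS carrier could make matters worse: near 10 ng, 1% removes around three identifications in four, even though 5% is workable at 250 ng.

The shortlist therefore depends on adding polyethylene glycol (PEG) first, which can more than compensate for clean-up. My stock will be 2% in water, split equally among PEG 200, 400, 600, 3000, 4000 and 8000. With 0.75 µL in 14.25 µL digest, I get 0.1%. I then bind to 300 µg carboxylate beads in 95% acetonitrile, rinse twice in neat acetonitrile and recover peptides with two 54 µL portions of 2% acetonitrile. The centrifuged, concentrated, acidified sample goes into a vial with 0.001% PEG 20,000.

Because the dose rests on sparse evidence, I will check late-eluting signals at 0, 0.01 and 0.1% using pooled leftovers. Only then will I rank candidates, keeping that preparation for the final assay.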